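A crisp band just above a membrane protein's predicted mass looks like a sugar-coated version of it. Yet it can be an aggregate, created when the sample was warmed in harsh detergent before loading on the gel.

Mass spectrometry has a similar trap. Sugar-bearing peptides can shed sugars on entering the instrument, probably during hot spraying and drying, and are then counted as naturally smaller forms. In both cases, an energetic step trusted with one job manufactures a believable impostor.

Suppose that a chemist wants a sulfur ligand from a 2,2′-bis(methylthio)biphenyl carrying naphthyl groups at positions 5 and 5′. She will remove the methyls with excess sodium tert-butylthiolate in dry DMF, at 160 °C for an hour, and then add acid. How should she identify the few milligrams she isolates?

Her hot flask, like the detergent and the spray, may do more than she asks. Just what it does cannot be deduced from proteins: on limited evidence, such molecules can lose a sulfur and close into a flat dibenzothiophene as the main product. Its symmetry matches that of the expected dithiol or its oxidized form, the disulfide, so she could draw one sulfur too many.

She should therefore count sulfurs before debating oxidation, using high-resolution mass spectrometry with gentle ionization. The dithiol lies 28.031 below the starting mass, the disulfide 30.047 and the dibenzothiophene 62.019. NMR offers an early hint, since closure pushes the "bay" protons beside the biaryl bond strongly downfield, to around δ 8.6 with large aryl substituents.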